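To learn what a gene does in sperm precursors, researchers delete it in mice on cue and examine the testes. If the cells need that gene, they can die within days. Late samples are then dominated by cells that escaped deletion, and the defect looks mild.

Immunologists testing low oxygen on blood cultures face a related surprise. Natural killer cells initially make less interferon than controls, but a week later they make more, probably because dividing controls lose output. In both fields, later events overwrite the first effect.

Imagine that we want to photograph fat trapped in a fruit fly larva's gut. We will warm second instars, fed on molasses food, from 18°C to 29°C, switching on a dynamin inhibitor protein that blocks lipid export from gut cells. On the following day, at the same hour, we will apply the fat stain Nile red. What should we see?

Again there is one switch, one observation and plenty of time for overwriting. Warming acts like the deletion, and trapped fat is the perishable evidence. Expect unimpressive guts, which would wrongly suggest that export continued.

Blocking dynamin makes droplets accumulate within 3–6 hours, but by 24 they are strongly reduced, perhaps because the cells also stop absorbing fat. Whether they fall below normal is unsettled. For the photograph, use prewarmed food and dissect at about 6 hours, beside equally warmed larvae lacking the inhibitor. If droplets are scarce, look sooner before waiting longer.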